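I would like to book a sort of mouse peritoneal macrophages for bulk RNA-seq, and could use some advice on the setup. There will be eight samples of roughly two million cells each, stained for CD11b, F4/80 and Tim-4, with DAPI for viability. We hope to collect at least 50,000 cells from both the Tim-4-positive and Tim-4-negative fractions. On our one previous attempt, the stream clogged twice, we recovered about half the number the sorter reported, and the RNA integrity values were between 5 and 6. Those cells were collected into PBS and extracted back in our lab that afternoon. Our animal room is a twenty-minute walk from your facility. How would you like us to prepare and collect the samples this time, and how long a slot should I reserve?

Please reserve three hours, covering setup and about fifteen minutes per sample, and plan to sort directly into lysis reagent. Collection into PBS followed by a long wait probably explains much of the cell loss and RNA damage.

Lavage that morning with cold calcium- and magnesium-free PBS containing 2% FCS and 2 mM EDTA. Use polypropylene throughout, block Fc receptors before staining, and resuspend each sample in 400 µl. The walk is fine on ice. We will add DAPI and filter through 35 µm mesh just before loading, then use the 100 µm nozzle at about 20 psi and 3,000 events per second to limit clogging. Bring unstained, single-stain and Tim-4 fluorescence-minus-one controls.

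For collection, bring sixteen low-binding tubes plus spares, each containing 750 µl of TRIzol LS, which takes up to 250 µl of sorted fluid. Top up to that volume with RNase-free water, mix immediately and freeze on dry ice. If you prefer columns, sort into cold medium with 20% FCS, then pellet and lyse here in RLT Plus.

The Tim-4-negative fraction may fall short of 50,000, particularly from untreated mice, so plan a low-input library preparation for all samples. A short pilot with one spare sample would let us check that yield and aim for RNA integrity above 8 before you commit all eight.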